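A preparation step can mislead whenever the portion it discards contains a distinctive share of what you meant to measure.

Soil scientists separate minerals from lighter debris in a dense salt solution, then commonly rinse the minerals. The rinses carry away organic carbon, probably by dispersing particles and dissolving organic matter. The mineral fraction then seems poorer in carbon, by amounts that differ between soils.

Food analysts often wet dried tea before extracting contaminants into acetonitrile. For tropane alkaloids, a class of plant compounds, this lowers the signal, probably because their charge keeps them in the discarded water. In both cases, an ordinary step decides what the instrument gets to see.

**Exercise**

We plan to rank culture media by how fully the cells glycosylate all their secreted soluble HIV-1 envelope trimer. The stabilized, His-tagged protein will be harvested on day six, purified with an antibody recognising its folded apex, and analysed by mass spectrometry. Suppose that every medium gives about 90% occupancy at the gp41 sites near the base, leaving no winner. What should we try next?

**Solution**

The claim covers a whole population, but only molecules that pass a binding test are measured. Such a test can make unlike populations look alike. The eluate corresponds to the rinsed minerals or acetonitrile extract, and the flow-through to the discarded water. A poor medium could look good because its underglycosylated trimers run to waste.

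Conformation- or glycan-dependent antibodies can raise measured occupancy by around 20 percentage points or more, even far from their epitopes. Missing glycans may accompany folding defects, though this is unproven.

Before screening more media, split at least two independent harvests per medium. Purify half with the antibody and half on nickel resin followed by size exclusion, since tags also capture monomers and dimers. Confirm trimers on a native gel, analyse both portions identically, and compare each site separately. Rank the media by their tag-purified values, provided that the differences exceed variation between productions.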